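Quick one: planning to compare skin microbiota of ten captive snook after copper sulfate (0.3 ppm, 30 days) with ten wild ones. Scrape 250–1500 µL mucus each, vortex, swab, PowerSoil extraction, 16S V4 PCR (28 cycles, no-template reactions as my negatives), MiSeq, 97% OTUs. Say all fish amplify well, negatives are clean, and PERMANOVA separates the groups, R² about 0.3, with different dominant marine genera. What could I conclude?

An R² of about 0.3 means group membership accounts for roughly 30% of the variation in your community distances, which is substantial given how much individual fish vary.

Your no-template reactions skip extraction, so I did wonder about DNA from the kit. To drive that separation, though, it would have to rival the fish-derived template and affect the groups unequally. Reagent DNA mainly takes over when samples contain very little bacterial DNA, and yours would all have amplified well at just 28 cycles. Both groups go through the same extraction method, and the dominant genera are marine, whereas kit contaminants are typically freshwater, soil or human skin organisms such as Ralstonia and Bradyrhizobium. The kit might contribute a few rare OTUs, but it isn't a credible explanation for different dominant marine genera.

What the difference means depends on who is being compared. Your treated fish also have tank water, a captive diet and handling, any of which can shift skin communities. Isolating copper's contribution would take untreated captive fish held under the same conditions.

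So you could conclude that copper-treated captive snook carry a substantially different skin bacterial community from wild snook, including a change in which genera dominate by relative abundance. I'd report that as a real biological difference associated with captivity and copper treatment together.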